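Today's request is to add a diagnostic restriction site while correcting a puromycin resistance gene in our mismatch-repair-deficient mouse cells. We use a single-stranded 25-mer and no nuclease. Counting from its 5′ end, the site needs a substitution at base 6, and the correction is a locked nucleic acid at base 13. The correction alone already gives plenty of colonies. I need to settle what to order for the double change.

Just adding the substitution would mostly give me colonies without the site, because the annealed oligo's 5′ arm apparently gets clipped internally. Any cut between bases 6 and 13 discards the outer change. So I'll order phosphorothioates at linkages 6–7, 7–8 and 8–9, leaving the rest as phosphodiesters. They must start right at the change, since a terminal block misses the cut and one further inward leaves a vulnerable gap. This rescue is only established for base 5, so I'll genotype colonies from protected and plain oligos side by side.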